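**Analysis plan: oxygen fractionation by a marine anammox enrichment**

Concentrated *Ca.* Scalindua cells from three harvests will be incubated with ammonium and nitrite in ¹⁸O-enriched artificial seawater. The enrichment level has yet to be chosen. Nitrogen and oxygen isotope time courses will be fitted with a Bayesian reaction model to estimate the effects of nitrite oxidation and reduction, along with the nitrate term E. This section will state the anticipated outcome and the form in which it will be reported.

**Anticipated outcome.** We expect the estimates to depend on the enrichment chosen. Over a rise of about 120‰ in water δ¹⁸O, the fitted oxygen effect should fall by roughly 8‰ for oxidation and rise by roughly 5‰ for reduction. E, which is ⅔ of the oxidation effect plus ⅓ of the water-incorporation effect, will carry the oxidation trend. One enrichment would leave this invisible.

**Primary analysis.** Every harvest will be divided among unlabelled, +26, +57 and +110‰ waters. Bottles will be fitted individually with an exchange term, and all oxygen effects, nitrogen effects and E will be plotted against water δ¹⁸O to expose trends.

**Sensitivity analysis.** Given drift, we will fix biological exchange for all waters at 0.108, 0.120, 0.132, 0.150 and 0.180 per hour in turn. We expect 0.150 to flatten the reduction trend, leaving around 3‰ of scatter, and the oxidation trend to persist. This will not count as measuring exchange.

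**Reporting.** Pooling will require narrow posteriors that agree across waters and do not merely reproduce the priors. Otherwise, we will publish estimates by water and propagate their range.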